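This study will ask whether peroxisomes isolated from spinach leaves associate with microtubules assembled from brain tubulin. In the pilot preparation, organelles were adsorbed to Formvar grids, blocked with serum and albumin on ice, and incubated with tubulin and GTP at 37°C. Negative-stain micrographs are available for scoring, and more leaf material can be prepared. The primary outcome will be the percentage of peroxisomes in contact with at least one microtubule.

The pilot grids were blocked near 0°C but assayed at 37°C. Film treated this way can retain microtubules by itself, producing accidental contacts. Pilot percentages will therefore be labeled potentially inflated, and the primary analysis will use new grids.

After cold blocking and rinsing, these grids will receive a further 15-minute block at 37°C in 10% goat serum containing 1:100 protease inhibitor cocktail, followed by a short rinse before tubulin is added.

Because the size of the bias is unknown and the remedy rests on largely qualitative evidence from one system, scoring will depend on a background check. Microtubules per random field will be counted on organelle-free grids given no block, the cold block, or both blocks. Unblocked grids must show polymerization, and twice-blocked grids must be almost empty. Persistent coverage will prompt a longer warm block and another check.

The outcome will be 100 times the number of contacting peroxisomes divided by the number scored. It will be compared with that of size-matched latex beads blocked identically. An excess will support association without distinguishing capture from nucleation.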